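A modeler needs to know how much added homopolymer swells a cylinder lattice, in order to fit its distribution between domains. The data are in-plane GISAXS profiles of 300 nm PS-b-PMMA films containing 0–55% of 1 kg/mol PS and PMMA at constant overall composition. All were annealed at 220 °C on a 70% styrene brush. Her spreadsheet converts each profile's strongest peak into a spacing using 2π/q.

That conversion assumes upright cylinders, as neat-copolymer brush rules suggest. Heavy loading instead favors horizontal cylinders here, probably because short chains gather at the substrate.

Upright cylinders put their primary scattering vectors, of length q*, in the film plane. Horizontal cylinders, with close-packed rows along the substrate, have primary vectors 30° from that plane. Their projection is q = q* cos 30° = (√3/2)q*, so 2π/q overstates the row spacing by about 15%.

Therefore, trace q* from low loading and confirm orientation in cross section. For horizontal films, fit swelling using d = (√3/2)(2π/q).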